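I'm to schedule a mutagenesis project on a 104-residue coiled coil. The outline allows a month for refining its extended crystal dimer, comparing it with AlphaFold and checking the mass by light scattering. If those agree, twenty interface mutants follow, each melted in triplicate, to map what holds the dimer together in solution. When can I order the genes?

The order rests on three checks, so could one mistake survive them all? If so, I'd be counting the same weak evidence repeatedly. In yeast, bursting, drug sensitivity and stress signalling all suggest a feeble cell wall, yet retained glycerol can produce all three in cells whose wall is reinforced.

My equivalent is a pair of hairpins making a short four-helix dimer. Its mass would be right, and crystal and AlphaFold could both miss it, probably because helix packings are nearly tied in energy. I'd then mistake some contacts within a chain for contacts between chains.

So I'll book size-exclusion-coupled small-angle X-ray scattering on wild type for month one. A length near 155 Å and a cross-sectional radius of 8–9 Å release the order. Half that length and 10–14 Å mean fitting a hairpin model before choosing mutants.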